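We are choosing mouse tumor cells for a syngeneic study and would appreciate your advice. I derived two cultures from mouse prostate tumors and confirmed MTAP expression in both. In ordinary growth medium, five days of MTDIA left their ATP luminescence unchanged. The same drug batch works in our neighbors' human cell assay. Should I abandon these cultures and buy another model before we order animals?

Hold on to both, because five days cannot exclude them. Slow responders may ignore MTAP inhibition for about a week yet have nanomolar IC50s by day 12, possibly because extra MTAP protects them at first. Your neighbors have shown only that the compound is active. You also need to supply methylthioadenosine (MTA), since what the cells make disperses into the medium.

Run each culture for 12 days or longer, combining widely spaced doses from roughly 1 nM with 0, 10 and 20 µM MTA. Include a drug-free culture at each MTA level, and replenish medium and compounds at 48-hour intervals. At four-day intervals, count live cells in a small sample and transfer the rest to larger dishes.

Account for discarded cells, normalize to the corresponding drug-free culture, and record the dose giving 50%, together with day and MTA level. Rerun anything inconsistent.

This timing has thin support, from human lines, so follow your mouse cells until their IC50s stabilize. Shop for another model if the curves remain flat all the way through.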